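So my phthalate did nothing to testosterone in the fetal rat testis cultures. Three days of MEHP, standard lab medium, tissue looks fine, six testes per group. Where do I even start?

Start with the possibility that your result is right. Phthalates reliably lower fetal rat testosterone when given to the mother, but MEHP has given weak, inconsistent or no suppression in cultured fetal testes. Your cultures may be working perfectly well.

The quickest way to tell is a positive control. If you didn't include one, run vehicle, MEHP and about 10 µM ketoconazole side by side. If ketoconazole sharply lowers testosterone, the system can detect inhibition, although that doesn't prove it is sensitive to phthalates. If it doesn't, check the hormone assay first, since fetal testis medium often needs substantial dilution to fall within the standard curve. You can do that today with leftover medium.

Next, consider age and sampling. Testes explanted at about 14.5 days of gestation increase their steroid output in culture, giving you a chance to interfere with that rise, so I'd start there. Collect and replace the medium every 24 hours and measure each day separately, because pooling can bury a late effect. Six testes per group can also miss a modest reduction. Use one testis from each fetus for treatment and its partner for vehicle, aiming for eight to ten pairs from at least three litters.

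Then look at exposure. Serum and albumin bind MEHP, so if your medium contains either, the free concentration may be much lower than you think. Try serum-free medium with fresh MEHP at 1, 10 and 100 µM, keeping DMSO at 0.1% or less. Add an LH or hCG challenge after the last collection, as basal and stimulated secretion can respond differently.

Keep the tissue you already have, because MEHP can affect germ cells and Sertoli cells without changing testosterone. Gonocyte counts and cleaved caspase-3 staining may show activity in testes that look healthy.

If the repeat is flat and ketoconazole works, accept the negative result. To study phthalate suppression itself, switch to dosing dams over gestational days 14 to 18 and measuring testosterone production ex vivo.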